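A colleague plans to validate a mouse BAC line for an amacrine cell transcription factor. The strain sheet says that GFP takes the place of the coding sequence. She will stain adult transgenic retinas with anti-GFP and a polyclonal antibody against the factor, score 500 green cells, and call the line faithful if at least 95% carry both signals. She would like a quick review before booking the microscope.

The threshold could be met even if GFP is in the wrong cells. A construct described this way can keep a short, in-frame piece of the gene, producing a fusion that the antibody detects wherever GFP is made. This happens with the Lhx4::EGFP line and a polyclonal LHX4 antibody, which is reason to check her pairing.

She should first amplify and sequence the junction, using primers in the 5′ untranslated region and GFP, and compare any retained residues with the immunogen. She should also stain transgenic and nontransgenic sections together, leaving out anti-GFP. A nuclear factor that turns up in green cytoplasm is a warning, although a nuclear fusion would give no such clue.

Meanwhile, she can pair an independent amacrine marker with the factor in nontransgenics and with GFP in age-matched transgenics. At two or more ages, she should compare double-positive counts as fractions of both the marker-positive cells and the factor- or GFP-positive cells. Agreement supports matching populations, without verifying individual cells. I recommend postponing the 500-cell count until the antibody is cleared.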